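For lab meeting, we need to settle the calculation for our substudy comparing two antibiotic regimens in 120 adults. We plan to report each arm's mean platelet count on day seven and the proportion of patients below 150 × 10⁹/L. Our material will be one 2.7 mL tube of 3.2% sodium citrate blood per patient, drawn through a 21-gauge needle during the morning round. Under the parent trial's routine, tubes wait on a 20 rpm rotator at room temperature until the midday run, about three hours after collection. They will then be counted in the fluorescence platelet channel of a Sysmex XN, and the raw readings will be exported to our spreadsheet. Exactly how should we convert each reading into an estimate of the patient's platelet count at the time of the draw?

Your starting point is dilution. A correctly filled tube holds nine parts blood to one part citrate, so the correction is 10/9, or about 1.11. Hematocrit does not change this, because the analyzer counts per volume of whole sample. But that factor recovers the count at the draw only if the platelets remain separate and countable for three hours.

That is doubtful in citrate. It leaves enough free calcium for platelets to aggregate, and counts can drift downward as small clumps form. Rotation prevents settling, but it also keeps platelets colliding, and so could increase the loss. Some aggregates may disperse again, so you cannot assume a steady hourly decline either.

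The fluorescence channel does not remove this risk. It distinguishes platelets from red cell fragments well, but cannot count the individuals within a clump, and small aggregates may not trigger a flag. Your needle size is reasonable and room temperature avoids cold activation, but neither ensures stability.

Nor would identical handling make the error harmless. A shared loss would lower both means and push patients below your threshold. For illustration, a true count of 160 dilutes to 160 × 0.9 = 144. A further 10% loss gives 144 × 0.9 = 129.6, which you would correct to 129.6 × 10/9 = 144 and wrongly classify as low. Loss could also differ between arms if the antibiotics or recovery from infection affect platelet reactivity.

No exact conversion therefore follows from these details, and I would measure it before fixing the spreadsheet. In roughly 30 patients spanning both arms and including counts near 150, take an additional EDTA tube at the same draw and count it promptly, while the citrate tube follows the real routine. Then use the raw reading multiplied by k, where k is the geometric mean of the paired EDTA-to-citrate ratios. Since k already includes dilution, do not also multiply by 1.11.

I expect k to exceed 1.11, with moderate confidence, but cannot say by how much. If the ratios scatter widely or differ by arm or count, no single factor will serve, and you should use prompt EDTA counts for everyone.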